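A cell biologist would naturally assume that fresh medium is harmless. In Chlamydia-infected cultures, though, refeeding partly suppresses the histone marks that infection induces, possibly by restoring enzyme cofactors. Refed controls leave a drug less signal to reduce.

Likewise, a control RNA in a silencing screen can lower reporter expression, perhaps by accidentally matching a host gene. Hits that lower it equally then seem to leave it alone. Both baselines have already shifted in the direction being tested.

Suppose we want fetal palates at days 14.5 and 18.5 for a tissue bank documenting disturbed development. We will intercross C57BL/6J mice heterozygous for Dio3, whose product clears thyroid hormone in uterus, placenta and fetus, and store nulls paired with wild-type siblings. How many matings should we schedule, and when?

These controls share the mutants' environment, and no amount of replication recovers an effect present on both sides. Like refed wells, the siblings could make the nulls look nearly normal. Wild types from Dio3 intercrosses can be delayed or have palate defects, possibly from altered hormone exposure, so the schedule needs two crosses.

1. For each age, book concurrent wild-type × wild-type matings from our colony, matched for age and parity.
2. Set litter numbers from pilot between-litter variance, since dams are the replicates between crosses.
3. Bank all three intercross genotypes and the offspring of wild-type parents separately.
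4. Score palates blind, comparing within litters and between crosses at each age.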